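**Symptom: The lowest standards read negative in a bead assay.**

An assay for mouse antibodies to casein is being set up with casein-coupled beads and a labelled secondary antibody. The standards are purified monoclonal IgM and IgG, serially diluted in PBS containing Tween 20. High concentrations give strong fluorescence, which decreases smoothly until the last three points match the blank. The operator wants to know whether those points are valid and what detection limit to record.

**Assessment:** Strong positives alongside missing weak ones can reflect complement interference when the wells contain unheated serum. These wells hold purified antibody and buffer, so they have no source of complement. The curve has simply reached the assay's detection limit. Heating would bring no benefit and could harm the IgM standard.

**Action:** Determine the limit in the usual way. Run about 20 blank wells containing beads, diluent and secondary antibody, and calculate their mean plus three standard deviations for each isotype. Repeat the low end of each curve in closely spaced dilutions with replicates. Record the lowest concentration that consistently exceeds the threshold, and mark the points beneath it as not detected. If more sensitivity is needed, titrate the secondary antibody or try a longer sample incubation.

**Scope:** This limit applies to antibody in buffer. Experience with interference in serum is mixed, so if the assay is later used on serum, check heated and unheated aliquots at that stage. The present standards need no such treatment.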